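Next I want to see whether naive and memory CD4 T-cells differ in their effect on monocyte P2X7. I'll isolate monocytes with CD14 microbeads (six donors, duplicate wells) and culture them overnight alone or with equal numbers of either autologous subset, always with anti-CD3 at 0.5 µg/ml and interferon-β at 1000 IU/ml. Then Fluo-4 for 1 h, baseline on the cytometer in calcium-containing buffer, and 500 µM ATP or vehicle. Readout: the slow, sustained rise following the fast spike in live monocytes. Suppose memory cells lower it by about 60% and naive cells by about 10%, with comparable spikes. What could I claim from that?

The fast ATP spike mainly reflects P2Y-driven store release, while the sustained rise at 500 µM is characteristic of P2X7. Comparable spikes argue against poor dye loading or generally unresponsive monocytes. Store-operated entry and P2X4 could contribute to the late signal, but similar store release and P2X4 desensitisation make them unlikely explanations for a 60% fall.

Memory cells carry more CD39 than naive cells, so I also wondered about ATP breakdown, which could spare the sensitive P2Y response while weakening P2X7. However, they would have to clear hundreds of micromolar ATP within minutes, which is implausible at ordinary cytometry densities.

You could claim that, with anti-CD3 and interferon-β present, memory CD4 cells suppress the sustained, P2X7-type calcium response of live monocytes much more than naive cells do. Showing that an antagonist such as A-438079 abolishes that phase would secure the receptor assignment. The result concerns function, so it wouldn't establish lower receptor expression, a requirement for interferon-β, or whether memory cells act more strongly simply because anti-CD3 activates them more readily.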